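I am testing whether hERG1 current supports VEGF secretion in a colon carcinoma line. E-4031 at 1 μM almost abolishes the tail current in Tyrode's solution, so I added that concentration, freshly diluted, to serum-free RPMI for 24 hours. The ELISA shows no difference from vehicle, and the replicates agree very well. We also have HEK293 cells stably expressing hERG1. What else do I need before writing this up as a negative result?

You need to know how much current 1 μM blocks after incubation in your RPMI. A drug that works in saline can lose much of its effect within minutes in medium. Fresh dilution and the absence of serum do not rule this out, and underdosed wells can agree beautifully.

1. Make 1, 3, 10 and 40 μM E-4031 in three ways: fresh in Tyrode's solution, in RPMI held at 37°C for 15 minutes, and in RPMI left on your carcinoma cells for 24 hours. Prepare drug-free versions of each.

2. Apply the solutions to your HEK293 cells under voltage clamp. Hold at 0 mV for 10 seconds, then measure the tail at −120 mV. Confirm that conditioning at −70 mV largely removes it.

3. Calculate percentage block as 100 × (1 − tail with drug / tail in the matching drug-free solution). A loss at 15 minutes points to a rapid effect of the medium. Further loss by 24 hours suggests degradation or depletion.

4. Let the incubated samples decide the dose. If 1 μM retains strong block, you have no reason to raise it. Otherwise, repeat the ELISA over a series reaching a concentration that still blocks strongly at 24 hours, and see whether VEGF falls as block increases.

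5. Check specificity at any raised dose, because hERG blockers can also inhibit EAG channels. A line with those channels but no hERG1 should secrete normally even at your top concentration. Try a second blocker, divide VEGF by cell counts, and assay another secreted product to reveal general suppression.

The evidence for this loss of potency is narrow, so your own recordings must establish whether it affects E-4031 in RPMI. If secretion stays flat under verified strong block, write that the result argues against a role for the current. Until then, it is inconclusive.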